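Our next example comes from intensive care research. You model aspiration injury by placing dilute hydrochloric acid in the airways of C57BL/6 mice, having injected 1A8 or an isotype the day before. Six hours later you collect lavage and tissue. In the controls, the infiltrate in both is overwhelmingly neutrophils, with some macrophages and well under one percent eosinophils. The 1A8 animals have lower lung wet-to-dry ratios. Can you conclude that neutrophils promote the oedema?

Ask yourselves when this antibody misleads us. It does so in type 2 inflammation, after an allergen challenge for instance, when eosinophils pour into the lung and many may bear Ly6G. You can then lose two major populations with one injection, and you need a separate eosinophil depletion to help sort out which mattered.

Now look at what is in these control lungs. There are hardly any eosinophils, just as you would expect a few hours after a chemical burn. There is no sizeable second population whose loss would offer a rival explanation, so the straightforward reading is the right one, and I would not spend animals on an extra arm.

Do what you would normally do. Count the remaining neutrophils by their nuclear shape or with markers other than Ly6G, since the injected antibody covers that epitope. Divide the treated count by the isotype count to see what fraction survived. Then compare wet-to-dry ratios between the groups. With good depletion and a clear difference, you may say that neutrophils contribute to the oedema.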